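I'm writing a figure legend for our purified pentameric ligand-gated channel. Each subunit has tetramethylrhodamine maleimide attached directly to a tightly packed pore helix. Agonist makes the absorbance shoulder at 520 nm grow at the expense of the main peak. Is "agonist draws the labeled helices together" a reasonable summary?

Not yet. The shoulder reports face-to-face H-dimers, whose formation depends on orientation as well as distance. Helices that loosen and part may finally let short-tethered dyes stack. Evidence for this reversal is narrow, so test your own site.

Compare polarized emission from pentamers bearing mostly one dye with those bearing several. Homo-FRET lowers the latter's anisotropy, and that deficit shrinks with separation or widens with approach. Trust it only if the single-dye anisotropy and all mean lifetimes stay put. Meanwhile, write "agonist changes the conformational state."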